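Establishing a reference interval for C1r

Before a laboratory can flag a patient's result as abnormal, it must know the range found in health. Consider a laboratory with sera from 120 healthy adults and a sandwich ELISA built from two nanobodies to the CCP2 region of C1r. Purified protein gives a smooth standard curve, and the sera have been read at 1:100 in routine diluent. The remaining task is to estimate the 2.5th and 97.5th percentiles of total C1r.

Percentiles taken from these readings could fall far below the true limits. Serum holds tens of micrograms of C1r per milliliter, but almost all belongs to the calcium-dependent C1 complex, where CCP2 epitopes are probably covered. Neither tight binding to purified C1r2/C1s2 nor hundredfold dilution ensures access.

Measure the sera again after dissociating C1 with EDTA. Dilute them 1:100, and onward into the standard range, in calcium-free PBS containing 5 mM EDTA, 0.05% Tween-20 and 0.5% BSA. Treat the standards identically, capture for two hours at 37 °C, then wash and detect.

This remedy has narrow experimental support, and complete recovery is unproven. Verify that EDTA raises the signal from serum but not from purified C1r, and that extra EDTA adds nothing. Corrected results should agree across dilutions and with matched EDTA plasma, while C1r-depleted serum and purified C1s should give background readings. Recovering a spike does not show that native C1r is accessible. Only after these checks should the percentiles be calculated, and patient samples must subsequently receive the same treatment.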